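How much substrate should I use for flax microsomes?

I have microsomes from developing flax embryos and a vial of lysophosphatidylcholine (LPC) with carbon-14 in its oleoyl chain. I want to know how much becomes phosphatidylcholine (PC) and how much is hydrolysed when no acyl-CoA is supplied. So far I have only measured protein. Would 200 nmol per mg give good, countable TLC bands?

Best answer: Measure the microsomes' own LPC first, by TLC followed by gas chromatography with an internal standard. If each tube contains E nmol, add an amount A equal to E or slightly less. A large excess can make free fatty acid the main product. The evidence is thin and comes from safflower, whose pool is about 14 nmol/mg, so also try 0.5, 2 and 5 times E. Count labelled diacylglycerol with PC, its probable source. When calculating nanomoles, multiply the stock specific activity by A/(A + E), because native LPC dilutes your label.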